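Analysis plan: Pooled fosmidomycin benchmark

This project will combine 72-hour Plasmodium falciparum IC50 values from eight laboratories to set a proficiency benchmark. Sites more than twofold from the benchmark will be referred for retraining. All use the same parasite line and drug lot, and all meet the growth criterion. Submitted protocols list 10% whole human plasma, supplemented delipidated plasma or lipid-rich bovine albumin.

Benchmarks will be set separately for each lipid source. Parasites under fosmidomycin draw on external lipid, probably geranylgeraniol, to maintain protein prenylation. Removing lipids from 10% plasma lowers the IC50 roughly threefold, so a single benchmark could fail a competent site. The growth criterion offers no safeguard, because salvage is dispensable without drug.

Within each medium, we will average log IC50 values and express each site's result as a fold difference from that geometric mean.

The expected shift has limited support and will not serve as a fixed conversion. A central laboratory will instead assay whole and delipidated portions of each donor's plasma concurrently. Extracted portions will be dialyzed, and their medium will receive 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Their dilutions will center on one third of the whole-plasma IC50. We will report the mean of log[IC50(whole)/IC50(delipidated)] with its confidence interval, and review donor variation before referring any site.

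Neither albumin nor delipidated results will be labeled intrinsic potency, since both media allow salvage. No clinical inference will be drawn.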